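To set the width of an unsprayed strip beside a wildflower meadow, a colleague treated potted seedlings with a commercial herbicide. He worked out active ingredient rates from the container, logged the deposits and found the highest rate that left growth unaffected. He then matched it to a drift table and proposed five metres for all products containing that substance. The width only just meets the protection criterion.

The width should wait for a chemical analysis. If his container was a fifth under strength, which is possible, his no-effect rate is 25% too high and the strip may be too narrow. Deposit records alone cannot expose that. He should assay the herbicide in triplicate by validated chromatography against a certified standard, and analyse the spray solutions, repeating the run if none were properly preserved. Multiplying each measured concentration (g/L) by its measured deposit (L/ha) gives the g/ha actually applied. The corrected no-effect rate then goes into the drift table.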